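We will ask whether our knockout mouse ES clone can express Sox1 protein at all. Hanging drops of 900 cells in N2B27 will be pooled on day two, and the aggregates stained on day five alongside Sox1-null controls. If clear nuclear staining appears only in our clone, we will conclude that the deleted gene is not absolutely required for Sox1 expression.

Review: Antibody cross-reactivity would be the natural worry, but the Sox1-null controls cover it.

Cells are dispensed by the drop and examined by the aggregate, which can mislead whenever a claim assumes that each container yields one standard object. Indeed, N2B27 drops at this cell number typically form several unequal aggregates, for reasons unknown. That would undermine a claim about yield, uniformity or starting size.

This claim, though, is only that expression is possible. A knockout cell making Sox1 establishes that, whatever the size of its aggregate and however many others shared the drop. The proposed conclusion would follow. Hang, pool and stain as written, and report the positive cells beside the controls.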